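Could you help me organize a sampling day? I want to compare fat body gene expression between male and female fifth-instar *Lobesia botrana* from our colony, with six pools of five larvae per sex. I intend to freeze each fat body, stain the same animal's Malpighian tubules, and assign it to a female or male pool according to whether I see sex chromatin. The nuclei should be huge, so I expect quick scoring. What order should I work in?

Look at the gonads before you discard anything. In females of this species, the W body is clear in third instars, but by the fifth it is tiny and some nuclei show none. Even with excellent staining, your plan could put females into male pools and blur the expression differences. Transcription from parts of the W may have something to do with the small body, though your pools are at risk whatever the mechanism.

1. Learn the preparation on third instars. Fix tubules briefly in Carnoy fixative, stain with 1.5% lactic acetic orcein, and examine the oval, lower-ploidy nuclei. Confirm your calls with independently sexed third instars. This shows you a clear body, but it does not validate scoring in older animals.

2. Before sampling day, dissect spare fifth instars until you have about 20 with ovaries and 20 with testes. Prepare tubules from each.

3. Have someone code those slides. Score about 30 nuclei per larva, recording how many contain a body.

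4. Decode the slides and compare individuals. You need a clean gap between the sexes. A difference in averages is insufficient, because you will be assigning animals one at a time.

5. If there is such a gap, you can use tubule scores at this stage, with known fifth-instar males and females in each staining batch. If there is overlap, I would turn first to identifying each larva by its gonads, since you are opening it anyway.

6. On sampling day, note testes or ovaries as you dissect, and promptly freeze each fat body in its own numbered tube. Keep gonad tissue out of the sample. Rear some extra larvae to replace any you cannot identify.

Pool only after every tube has a secure assignment, and leave out any larva whose sole claim to being male is an unvalidated negative slide.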